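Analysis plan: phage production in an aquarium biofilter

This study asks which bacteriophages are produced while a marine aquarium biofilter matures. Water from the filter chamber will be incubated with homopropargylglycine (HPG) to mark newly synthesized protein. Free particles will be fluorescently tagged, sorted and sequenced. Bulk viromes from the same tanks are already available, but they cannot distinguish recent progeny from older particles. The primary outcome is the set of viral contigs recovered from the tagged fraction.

A quick analysis could classify phages as inactive merely because their fluorescence fell within instrument noise. Virions lie close to the detection limit, where a conventional 15–30 minute click reaction may be insufficient. We therefore specify a six-hour, oxygen-free reaction with dilute dye, which can strengthen signal and reduce background without preventing sequencing.

**Preparation.** Paired bottles will receive 10 µM HPG or none for five days. Particles will be concentrated and washed three times on 100 kDa filters with PBS filtered at 0.02 µm.

**Labeling.** This stage takes priority because undetected particles cannot be recovered later. All solutions will be sparged with argon to maintain Cu(I) and, we expect, restrict oxidative DNA damage. Fresh cocktail will bring each sample to about 250 µL at 0.1 µM AF647-picolyl-azide, 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM sodium ascorbate and 25 mM aminoguanidine. Closed tubes with little headspace will stand in darkness at room temperature for the full six hours. The low dye concentration probably reduces nonspecific binding at the cost of speed.

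**Collection.** Samples will be washed on 100 kDa filters, counterstained with SYBR Gold and stored at 4 °C for no more than 12 hours before sorting. The no-HPG sample, reacted for the same duration, will define the AF647 versus side scatter gate and identify chlorophyll interference. Microscopy will verify both stains on sorted particles.

**Sequencing.** Liquid nitrogen freezing and alkaline lysis will precede multiple displacement amplification, sequencing and assembly.

**Validation.** Evidence for these conditions is narrow, and the contribution of each ingredient is unknown. Initial labeled and control concentrates will therefore be divided between 30 minutes and six hours. We will assess separation at constant settings and contig recovery at equal particle counts and read depth. The shorter time will be adopted only if it adequately resolves labeled particles. Absence of RNA phages or genomes below 10 kb will not be interpreted as inactivity.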